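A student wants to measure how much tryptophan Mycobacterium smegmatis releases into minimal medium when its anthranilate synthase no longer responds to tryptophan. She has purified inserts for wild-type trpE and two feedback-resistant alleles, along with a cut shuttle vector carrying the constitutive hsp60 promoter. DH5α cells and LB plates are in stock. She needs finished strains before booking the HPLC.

**Which cells should receive the variant ligations?**

She should desalt them and electroporate M. smegmatis directly. Because hsp60 also works in E. coli, unregulated TrpE may be toxic there, leaving only wild-type clones.

**Would LB, or the absence of the partner subunit, make DH5α safe?**

Neither can be trusted to do so. Evidence is limited and extrapolated to this species, but transforming DH5α with a little of each ligation provides a check.

**How should she verify the strains before HPLC?**

She should screen mycobacterial colonies by junction PCR, then sequence amplicons covering the promoter and whole gene.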